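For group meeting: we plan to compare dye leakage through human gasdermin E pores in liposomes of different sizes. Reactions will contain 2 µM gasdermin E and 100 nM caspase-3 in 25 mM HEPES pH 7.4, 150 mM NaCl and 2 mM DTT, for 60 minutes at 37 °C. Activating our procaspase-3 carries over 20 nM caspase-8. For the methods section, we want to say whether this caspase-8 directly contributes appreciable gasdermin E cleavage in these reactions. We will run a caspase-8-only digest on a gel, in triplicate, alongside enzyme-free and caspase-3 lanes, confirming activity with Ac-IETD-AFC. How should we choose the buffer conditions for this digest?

The sentence we want for the methods concerns what 20 nM caspase-8 does during our leakage experiment, so we should judge any buffer by that. Buffers optimized for caspase-8 often contain concentrated sodium citrate, which promotes dimerization and orders the active site. That helps when measuring what the enzyme can cut at its best, but here it could produce gasdermin E cleavage that never happens in 150 mM NaCl. Stabilizers such as sucrose and CHAPS would also take us away from our real conditions.

Could our plain buffer give an unfair negative? Dilute caspase-8 can dissociate and lose activity over an hour at 37 °C, but the carried-over enzyme faces the same decay, so that loss belongs in the result. HEPES at pH 7.4 with 2 mM DTT suits the catalytic cysteine, and the planned Ac-IETD-AFC check will expose a dead stock. The caspase-3 lane will show that our gasdermin is cleavable.

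The digest also lacks two components of the full reaction, liposomes and caspase-3. Full-length gasdermin E is autoinhibited and largely soluble, so we have little reason to expect membranes to concentrate it beside the protease. Caspase-3 can process caspase-8, but ours is already active, having just processed the procaspase-3. Since our claim concerns direct cleavage, neither omission calls for another arm.

As for sensitivity, gasdermin at 2 µM is roughly a microgram in ten microliters, enough for a stained gel to reveal conversion of around a tenth. We might miss a trace, but a trace beside substantial cleavage by five times as much caspase-3 would not be an appreciable contribution.

We can therefore be quite confident in using exactly the leakage buffer: 25 mM HEPES pH 7.4, 150 mM NaCl and 2 mM DTT. We will digest 2 µM gasdermin E with 20 nM caspase-8 for 60 minutes at 37 °C, run the lanes already planned, and report the outcome as applying to those conditions.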